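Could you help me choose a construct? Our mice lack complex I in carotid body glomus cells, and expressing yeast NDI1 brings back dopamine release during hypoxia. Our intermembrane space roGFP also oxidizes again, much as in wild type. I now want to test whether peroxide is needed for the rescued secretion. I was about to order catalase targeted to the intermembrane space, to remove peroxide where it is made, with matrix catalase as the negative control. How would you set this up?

Measure the matrix before ordering, because your negative control may sit at the source. NDI1 faces the matrix and converts its usual hypoxic drop in oxidants into an increase. Peroxide escaping from there could explain your normal-looking traces.

Express matrix roGFP in wild type and knockout cells, both with and without NDI1, leaving out any GFP reporter. Keep wild type with NDI1 separate, as native complex I does not prevent the reversal. Record continuously through hypoxia near 15 mmHg. From background-subtracted signals, calculate R = F400/F484, then hypoxic R minus baseline R before restoring oxygen. Check recovery and finish with 0.1 mM hydrogen peroxide.

If that difference is positive and reversible only with NDI1, make matrix catalase a main intervention and use inactive catalase as its control. Verify that it blunts matrix oxidation, then see whether the intermembrane signal and dopamine release weaken. Outward diffusion is still only an inference, and this would test it.

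Follow NADH as well. Its hypoxic rise also returns with NDI1 and might support secretion without peroxide.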